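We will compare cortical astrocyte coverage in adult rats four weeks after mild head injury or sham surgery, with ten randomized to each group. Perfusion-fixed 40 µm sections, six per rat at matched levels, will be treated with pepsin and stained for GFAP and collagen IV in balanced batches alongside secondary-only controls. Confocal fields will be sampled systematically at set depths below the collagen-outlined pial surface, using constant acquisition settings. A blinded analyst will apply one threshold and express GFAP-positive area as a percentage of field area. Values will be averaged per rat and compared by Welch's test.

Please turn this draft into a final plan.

Your draft already covers the likeliest sources of a false difference. Pepsin is the step I would question first, since digestion that exposes collagen IV can also weaken other epitopes or fray section edges. However, GFAP is abundant, fixed 40 µm sections are reasonably robust, and balanced batches spread any variation in digestion across both groups. Collagen serves only as a landmark, so an injury-related change in its brightness should not move your sampling depths or enter the measurement.

A single threshold could mislead if injury raised the background, but the secondary-only controls should expose autofluorescence or binding to leaked rat IgG. Cortical thinning could put fixed depths into different layers, though I would expect little displacement after a mild injury. Averaging per rat avoids treating fields as independent, and Welch's test allows the injured group to be more variable. Ten rats per group may miss a subtle effect, so a nonsignificant result would not demonstrate recovery. GFAP also fills only part of each astrocyte, so greater coverage would be consistent with reactivity without establishing that there are more cells.

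The plan can be finalized unchanged. Randomize ten rats each to injury or sham, perfuse at four weeks, and take six 40 µm sections per rat at matched levels. Treat with pepsin and stain for GFAP and collagen IV in balanced batches with secondary-only controls. Sample confocal fields systematically at the set depths below the pia, holding acquisition settings constant. Have the blinded analyst apply one threshold, average the percentage of GFAP-positive area within each rat, and compare the two sets of ten values by Welch's test.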